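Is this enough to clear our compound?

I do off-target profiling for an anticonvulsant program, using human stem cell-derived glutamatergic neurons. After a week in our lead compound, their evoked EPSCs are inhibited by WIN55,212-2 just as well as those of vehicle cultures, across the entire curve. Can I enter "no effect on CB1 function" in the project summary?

Best answer: So far you can only enter "WIN response unchanged." WIN is so efficacious that its curve may stay put while the receptor responds poorly to its natural ligand. Receptor reserve is the likely explanation.

Take matched treated and vehicle cultures and add two series: 2-AG from around 0.1 to 10 µM, and THC from around 0.01 to 1 µM. THC is a partial agonist and has little reserve to fall back on. Keep stimulation at 0.1 Hz, because going faster blunts its effect, and adjust the ranges to reach plateaus.

Work out inhibition as 100 × (1 − drug amplitude/baseline amplitude), then compare logistic fits. A right-shifted 2-AG curve and a lower THC maximum would flag impaired CB1 signaling regardless of WIN. If all three agonists match vehicle, your entry is reasonable for excitatory synapses. Inhibitory ones need their own test.

The supporting culture evidence is thin and other labs report mixed outcomes, so check by running the three agonists side by side in your human cells.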